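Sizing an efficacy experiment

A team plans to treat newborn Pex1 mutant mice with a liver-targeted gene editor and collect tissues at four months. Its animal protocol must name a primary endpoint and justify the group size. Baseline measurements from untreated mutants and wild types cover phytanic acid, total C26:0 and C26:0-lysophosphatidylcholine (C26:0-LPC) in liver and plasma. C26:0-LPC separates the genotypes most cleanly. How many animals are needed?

Group size depends on the expected treatment effect, so first predict each pool from its sources and turnover. C26:0-LPC is a minor pool that can remain at untreated levels, even in liver, while total hepatic C26:0 normalizes. Assume roughly zero reduction, which no practical group size will detect.

Choose total hepatic C26:0 instead. For 80% power at two-sided 5% significance, each group needs about 16 × (standard deviation / expected fall)² animals, plus one or two. Because these expectations rest on one mouse model, confirm the fall in a pilot.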